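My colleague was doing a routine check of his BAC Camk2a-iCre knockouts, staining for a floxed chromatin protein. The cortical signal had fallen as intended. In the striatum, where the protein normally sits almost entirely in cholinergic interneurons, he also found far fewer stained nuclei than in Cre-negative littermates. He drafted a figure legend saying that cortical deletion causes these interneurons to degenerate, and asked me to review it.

The legend overlooks direct deletion. This Cre line reaches beyond projection neurons, recombining in about four fifths of striatal cholinergic interneurons. An efficiently excised gene can therefore lose 80–90% of its stained nuclei with every cell still alive. He should co-stain for choline acetyltransferase (ChAT) and compare ChAT cell density across matched sections. Normal density with missing protein indicates deletion in surviving cells, while lower density suggests death or marker downregulation. Because the recombination estimate has limited support, he should also score ChAT cells in his own Cre reporter cross.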